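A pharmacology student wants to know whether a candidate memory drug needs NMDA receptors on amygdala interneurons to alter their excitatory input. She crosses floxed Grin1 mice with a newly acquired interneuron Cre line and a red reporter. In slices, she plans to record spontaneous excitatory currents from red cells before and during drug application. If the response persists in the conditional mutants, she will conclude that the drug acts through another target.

**1. Why might a response persist even if the drug needs these receptors?**

Many red cells may still have them. Penetrance depends on the driver. Among hippocampal neurogliaform cells, Nkx2.1-Cre gives almost complete loss, yet Htr3A-Cre fully silences synaptic NMDA current in roughly a quarter and leaves half in the control range. Those tentative figures cannot predict her line, so she needs a pilot.

**2. How should she establish each cell's status?**

After drug washout, with GABA receptors blocked, she measures the evoked AMPA peak at −70 mV. She then blocks AMPA receptors and measures the NMDA peak at +50 mV with an identical stimulus, confirming some with AP5. Cells whose NMDA/AMPA ratio falls below all identically treated controls of matching age and lineage count as affected. Absolute NMDA amplitude identifies the nulls.

**3. Which comparison answers her question?**

She should compare drug responses in nulls with those in escapers and unlabeled cells of the same type within mutant slices. A response missing only from nulls implicates their own receptors. The recordings required equal the nulls needed divided by the pilot's null fraction.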